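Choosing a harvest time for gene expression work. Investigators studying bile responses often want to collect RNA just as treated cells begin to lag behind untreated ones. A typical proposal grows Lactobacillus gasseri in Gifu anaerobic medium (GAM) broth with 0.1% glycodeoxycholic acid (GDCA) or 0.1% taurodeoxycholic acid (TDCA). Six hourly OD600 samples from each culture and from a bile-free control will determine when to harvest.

The harvest time is only as sound as the curve behind it, and the GDCA curve should be obtained at 0.05%. With 0.1% GDCA, GAM can change slowly from broth to solid. An apparent lag might then reflect poor sampling, and the culture could be impossible to pipette when the harvest is due. Neither a blank nor a colony count repairs an unrepresentative sample.

The lower dose allows a six-hour series. TDCA needs no such reduction, although both molecules are deoxycholate conjugates, and glycocholate and taurocholate are likewise workable at 0.1%. If expression will be compared directly between salts, however, match them at about 1 mM.

The warning rests on little evidence, so test your own materials. Incubate inoculated and uninoculated tubes for the entire period, confirm hourly that they pour and pipette, and reduce any dose that causes thickening.

Then plot 100 × treated OD600 / control OD600 from blank-corrected values. Choose the earliest hour at which replicates consistently fall below 100, and harvest RNA at that time using the same concentrations.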